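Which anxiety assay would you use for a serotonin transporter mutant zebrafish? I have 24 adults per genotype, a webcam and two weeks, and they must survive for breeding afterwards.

I'd use the novel tank diving test. It is harmless, works well with a webcam and is sensitive to serotonergic manipulation. With 24 per genotype, you have reasonable power for a difference of about 0.8 standard deviations.

Use a narrow tank of 1.5 to 3 litres with 12 to 15 cm of system water at 26 to 28 °C. Film from the side at 30 frames per second against an evenly lit white background, with focus and exposure locked. After an hour in the room, record each fish alone for six minutes, changing the water between fish. Interleave genotypes, balance sexes, keep to the same few hours each day and score blind.

Choose time in the top third as your primary measure beforehand, with latency, freezing and distance as supporting measures. Transporter blockers such as fluoxetine generally increase top time, so your mutants may look less anxious, although lifelong loss need not mimic a drug.

Spend the first few days piloting on spare wild types, then test over two or three days. In week two, run a ten-minute light/dark test, filmed from above in a half black, half white tank, where anxious adults usually avoid the white side. This is worth adding because serotonin could alter swimming height independently of anxiety, and it becomes the better primary assay if the mutants already hang near the surface at home. Open-field wall hugging is an alternative if side filming proves awkward. I'd skip shoaling, since your fish would make too few independent groups.

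To match individuals across tests without tagging, house them in labelled male and female pairs of the same genotype, set up several days beforehand, and watch for bullying. Keep a lid on holding containers, since startled fish jump, and allow about a week of good feeding before breeding.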